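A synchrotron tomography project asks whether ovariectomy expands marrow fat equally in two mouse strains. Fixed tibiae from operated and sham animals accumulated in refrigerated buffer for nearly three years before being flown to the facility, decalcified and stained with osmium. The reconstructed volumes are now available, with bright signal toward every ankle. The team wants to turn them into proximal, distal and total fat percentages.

Start with what a bright voxel represents. Osmium marks lipid that is still in the specimen, so measured fat volume F is the number of cavity voxels above threshold multiplied by voxel volume. For marrow volume M, fat percentage is 100 × F / M.

Let P and D be the original proximal and distal fat volumes. In tibiae stored for years and flown, the proximal cortex can rupture and release marrow. If a fraction r of proximal fat escapes, the scan measures (1 − r)P proximally, about D distally, and (1 − r)P + D in total.

The distal reading contains no r, so it cannot validate the bone. The emptied cavity still counts toward M, so normalising repairs nothing. If surgery doubled P but those bones lost half, the effect would vanish. Unequal losses could also invent a strain difference. Finer imaging cannot recover missing tissue, and no correction for r is established, so we must select bones that kept their marrow.

1. Record storage, transport and batch for each tibia.
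2. Blind to group, inspect cross-sections with the faint cortex visible. Score a split wall with missing or escaping marrow as ruptured, disregarding narrow vascular canals and sparse staining alone. Do this before contour interpolation bridges any gaps.
3. Apply one threshold from the growth plate to the tibia-fibula junction (proximal) and below the junction (distal).
4. Tabulate ruptures by group and handling. Compare ruptured with intact bones within groups, expecting lower proximal and total values but similar distal ones.
5. Base proximal and total results on intact bones. Retain undamaged distal regions if the comparison agrees, report regional sample sizes and show ruptured bones separately.
6. Treat proximal and total values from groups without intact bones as lower bounds. Where possible, check conclusions by Adipoq and Fabp4 qPCR in opposite, unfixed tibiae, expecting only approximate agreement.

Evidence about the cause is limited, with neither storage nor flight proven responsible, so classify each bone by its images.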